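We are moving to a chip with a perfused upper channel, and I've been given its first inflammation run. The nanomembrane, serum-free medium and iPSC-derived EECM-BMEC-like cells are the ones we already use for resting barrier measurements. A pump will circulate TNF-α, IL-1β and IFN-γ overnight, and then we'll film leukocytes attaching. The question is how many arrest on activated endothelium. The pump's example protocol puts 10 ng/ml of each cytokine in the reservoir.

I won't copy that concentration, because I could end up filming leukocytes on bare membrane. In static culture, these cells are activated by around 10 pg/ml of each cytokine, usually lose their barrier at 25, and begin to vanish at 50 to 100. Those landmarks come from one line on one platform, and I can't assume flow leaves them unchanged. They tell me where to search.

1. I'll fill separate reservoirs with 0, 1, 10, 25, 50 and 100 pg/ml of each. Medium, flow rate and overnight duration will match the filming experiment, and delivery will always be apical.

2. I'll establish that the layer is still there. This means tiling the complete membrane in phase contrast while it is alive and marking gaps as smaller or bigger than a single cell. Without those pictures, real holes could pass for washing artifacts.

3. I'll test for hidden leakage with one hour of lucifer yellow. Multiplying collected concentration by collected volume, then dividing by input concentration, time and membrane area, gives Ps = Ct·V/(Ci·t·A). The endothelial value follows from 1/Pe = 1/Ps − 1/Pm, where Pm belongs to a coated, empty chip of the new design.

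4. I'll sort Pe, in 10⁻³ cm/min, into tight through 0.6, leaky through 1.5, and disrupted above that. Perfused controls ought to read about 0.4. If they don't, I need to examine the cultures and cutoffs before judging the cytokines. Devices too damaged for dye still count in my injury tally.

5. I'll express ICAM-1 as a ratio to unstimulated chips perfused the same day and count nuclei in those fields. A modest increase, around one and a half times, can accompany plenty of leukocyte traffic, so I needn't chase a brighter stain.

6. I'll film at a dose that activates while keeping coverage, with 10 pg/ml as my first candidate. Something near 25 belongs in a separate barrier failure experiment.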